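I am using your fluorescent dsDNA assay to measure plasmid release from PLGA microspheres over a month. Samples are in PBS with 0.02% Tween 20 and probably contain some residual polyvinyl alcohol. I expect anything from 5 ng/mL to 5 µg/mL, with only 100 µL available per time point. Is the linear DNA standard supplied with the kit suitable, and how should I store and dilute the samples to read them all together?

The linear standard is fine for relative release, but use your own plasmid for absolute amounts, because supercoiled and linear DNA can give different signals. Quantify it by A260 and prepare standards in the same final buffer as the samples, since salt lowers fluorescence.

At each time point, spin out the microspheres and freeze the supernatant in low-binding tubes at −20 °C or below, ideally as two 50 µL aliquots. Freeze known plasmid controls alongside to reveal storage losses.

Assuming a PicoGreen-type assay with a range of about 1 to 1,000 ng/mL in the well, dilute 10 µL of sample to 100 µL in TE and add 100 µL of working dye, in duplicate in a black plate. This puts your highest samples at 250 ng/mL. Your lowest will be just 0.25 ng/mL, so reread weak samples using 20 µL undiluted plus 20 µL of dye in a 384-well plate, against a low-range curve. Check these ranges against your kit's insert, and include standards on every plate.

That little Tween and residual PVA are unlikely to matter much, but check before starting by spiking plasmid into release medium from blank microspheres. If recovery falls outside 80 to 120%, make your standards in that medium.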